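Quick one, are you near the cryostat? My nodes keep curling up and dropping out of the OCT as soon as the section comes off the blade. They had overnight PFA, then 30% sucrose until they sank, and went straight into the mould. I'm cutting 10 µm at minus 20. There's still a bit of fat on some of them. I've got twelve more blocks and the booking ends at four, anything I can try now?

My best bet is that a film of sucrose stopped the OCT bonding to the nodes, with the fat making it worse. Try these in order on your least precious block.

1. Move to a fresh stretch of blade, clean the anti-roll plate and let it cool again. Set its edge just beyond the blade edge.
2. Go up to 14 to 16 µm, if your imaging allows, and cut slowly and steadily. Hold the leading OCT edge with a cold brush and pick the section up immediately on a room-temperature charged slide.
3. If the fat smears or leaves holes, drop to about minus 25°C, give the block ten minutes, and rotate it so the fat meets the blade last. If the node is instead brittle or the section rolls tightly, try minus 17°C or briefly warm the face with a gloved thumb.
4. If the node still pops out, rub a thin smear of OCT into the face, let it freeze hard and trim back gently. This can buy you a few sections at a time. Cryo transfer tape is even better if anyone nearby has some.

Look at the hole for a clue. A clean, node-shaped gap means poor bonding, while a greasy, ragged edge means fat. If blank OCT curls too, it's the blade, plate or temperature.

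If you're getting nowhere after fifteen minutes, stop cutting and re-embed one. Fixed, cryoprotected nodes usually tolerate this. Thaw it just enough to lift the node out, trim the fat without nicking the capsule, and blot well. Move it around in fresh OCT, leave it for 20 to 30 minutes, then freeze it in a new mould on dry ice and let it reach chamber temperature before cutting.

Keep the others frozen until you know that works. If four o'clock is too close, they'll be fine wrapped at minus 80°C, so rebook rather than cutting through them.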